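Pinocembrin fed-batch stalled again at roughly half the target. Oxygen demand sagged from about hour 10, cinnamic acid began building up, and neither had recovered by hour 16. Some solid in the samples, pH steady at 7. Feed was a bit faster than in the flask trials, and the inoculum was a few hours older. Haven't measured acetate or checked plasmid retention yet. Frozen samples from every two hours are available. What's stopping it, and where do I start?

My best bet is that the faster feed outran the cells, letting cinnamic acid reach inhibitory levels, possibly with acetate adding to the stress. Falling oxygen demand suggests a general metabolic problem, though your observations don't yet show which came first. Start by assaying the frozen samples from hours 4 to 16 for acetate, residual carbon source, cinnamic acid and total pinocembrin.

1. If cinnamic acid rises before or as respiration falls, with little acetate, its supply is exceeding downstream capacity, often for lack of malonyl-CoA. Halve the precursor feed and pause it whenever cinnamic acid climbs, aiming initially below about 100 mg/L. If the cells make it themselves, reduce phenylalanine supply or ammonia lyase expression.

2. If acetate rises first, especially beyond about 2 g/L, suspect carbon overflow, assuming this is E. coli. Cut the carbon feed by a third to a half, keep residual glucose near zero and hold oxygen above 30%. Glycerol is a useful alternative.

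3. If carbon accumulates only after the sag and neither acid precedes it, check ammonium, phosphate and magnesium, and supplement whichever ran out.

4. Plasmid loss is less likely, since cells that shed plasmids usually keep respiring well. Compare colony counts with and without each antibiotic, preferably on fresh samples because freezing without glycerol distorts the result. If retention is poor, use fresh transformants and a younger inoculum.

The solid is probably pinocembrin, as cinnamate is fairly soluble at pH 7. Thaw and mix each sample thoroughly, and extract whole broth with several volumes of methanol, or you will underestimate the titre.

For the next run, restore the original inoculum age and set the feed at or below the flask rate per gram of cells. If it sags again, resuspend washed cells in fresh medium with a little cinnamate. Renewed production implicates the broth. No recovery points to damaged cells or lost enzyme activity, in which case try weaker induction at 25 °C.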